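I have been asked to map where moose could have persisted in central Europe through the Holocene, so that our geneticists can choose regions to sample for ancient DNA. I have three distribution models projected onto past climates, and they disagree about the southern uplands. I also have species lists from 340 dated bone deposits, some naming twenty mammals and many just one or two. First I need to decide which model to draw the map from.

Those short lists make doubtful absences, but dropping them also changes which places I test. If richer deposits, even those without moose, cluster in predicted-suitable country, specificity, the true skill statistic and AUC can fall while sensitivity and precision rise. Evidence for this is limited, so I will compare the shares of poor and rich deposits predicted suitable, separately for presences and absences. With thresholds fixed on modern data, I will raise minimum richness stepwise towards ten species, stopping if either class gets scarce. I am looking for a stable model ranking, without expecting better discrimination.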